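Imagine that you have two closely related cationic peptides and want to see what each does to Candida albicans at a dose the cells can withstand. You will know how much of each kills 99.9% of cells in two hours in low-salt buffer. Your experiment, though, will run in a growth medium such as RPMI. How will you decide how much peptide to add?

Many of you will say that salt weakens these peptides, so both doses should go up. Others will measure the correction for one and apply it to its relative. Either approach can overshoot badly. One tryptophan-rich peptide derived from cecropin D inhibits dilute RPMI cultures by 90% at the very concentration that kills in buffer. Its sublethal dose is below that value. Its less hydrophobic analogue, slightly stronger in buffer, needs about 30 times its own buffer concentration.

Salt sensitivity might explain the difference, but so might other ingredients of the medium. We know this pattern for one pair and one strain, and we have no established way to predict it from hydrophobicity. So you titrate each peptide you intend to use.

First, fix your medium, cell density and exposure time, and include an untreated control.

Second, make twofold dilutions in that medium, going below the buffer killing concentration as well as above it. For the pair I described, 0.4 to 100 micromolar is workable.

Third, read metabolic activity by XTT reduction, or measure hyphal length if you study filamentation. With XTT, find the concentration that cuts activity by 90%, and try doses below it first.

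Fourth, check membranes with Sytox Orange. You want a partial effect with most membranes intact. That window can be narrower than one twofold step, so use finer steps if you miss it. If you need to show survival, count colonies too.

Finally, measure again whenever conditions change. Do not assume that a short exposure of more cells needs more peptide. At a million cells per millilitre, both of these peptides permeabilise cells within 90 minutes at the concentrations that inhibit dilute cultures by 90%.

Then take each dose from that peptide's own curve, even when it is lower than the one that killed in buffer.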